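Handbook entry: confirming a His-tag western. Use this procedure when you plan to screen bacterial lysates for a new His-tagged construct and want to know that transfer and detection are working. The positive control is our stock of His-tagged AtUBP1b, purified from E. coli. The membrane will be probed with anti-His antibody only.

The usual approach is to load the stock untreated, which is flawed when it serves as a phosphate-free reference. AtUBP1b leaves E. coli phosphorylated, though this isn't established for other proteins, and lambda phosphatase seems to clear its blots only partly. Kinase work therefore needs a same-preparation, no-kinase baseline. Here the antibody reads only the tag, so proceed normally.

1. Load untreated stock, because phosphate doesn't matter here.
2. Probe it alongside the lysates, so both share conditions.
3. If it appears, even as its usual two bands, accept that detection works.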